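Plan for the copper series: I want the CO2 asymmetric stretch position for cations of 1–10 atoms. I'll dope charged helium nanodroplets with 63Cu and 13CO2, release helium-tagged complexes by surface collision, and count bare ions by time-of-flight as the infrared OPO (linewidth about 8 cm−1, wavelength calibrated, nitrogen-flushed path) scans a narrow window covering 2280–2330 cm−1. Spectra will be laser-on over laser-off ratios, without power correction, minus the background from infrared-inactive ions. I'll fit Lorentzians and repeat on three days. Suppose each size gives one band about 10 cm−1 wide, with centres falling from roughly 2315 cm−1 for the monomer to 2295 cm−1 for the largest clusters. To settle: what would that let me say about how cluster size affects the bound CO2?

I could say that bound CO2 is perturbed less as the copper cation grows. Free 13CO2 absorbs near 2283 cm−1, so the blue shift falls from about 32 cm−1 for the monomer to about 12 cm−1 for the largest clusters. That fits intact, essentially linear CO2 bound end-on, feeling a weaker field as the charge spreads over more atoms. Substantial electron transfer and bending would shift the band far to the red.

Could skipping the power correction create this trend? OPO output should vary smoothly over just 50 cm−1, and nitrogen flushing suppresses dips from atmospheric CO2. Even a 20% slope across the window would move a band 10 cm−1 wide by roughly 0.1 cm−1, against a 20 cm−1 trend. All sizes also see the same power curve. It could alter relative heights, but I am using centres.

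The widths mostly reflect the laser, and the three days will give the uncertainty on each centre. Helium binds too weakly to explain a change this large, so the plan can go ahead as written.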